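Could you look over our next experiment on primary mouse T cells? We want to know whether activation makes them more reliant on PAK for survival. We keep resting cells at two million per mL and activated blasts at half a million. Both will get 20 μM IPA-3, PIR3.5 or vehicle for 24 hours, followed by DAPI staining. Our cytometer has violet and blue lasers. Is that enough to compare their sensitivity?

Seed both populations at the same density and measure how much IPA-3 they accumulate. Sparse cultures can take up more per cell, so your current layout could make greater exposure look like greater PAK dependence.

Use the drug's own fluorescence. After one hour, run unstained aliquots with 405 nm excitation and 450 nm emission, and calculate relative concentration as (treated mean − untreated mean) / diameter³. Give each population its own blank and diameter, since blasts are much larger. DAPI occupies that channel, so switch to propidium iodide for viability. Then compare death at similar internal exposures.

Also titrate both compounds at 5, 10 and 20 μM against vehicle for 24 hours in each population. PIR3.5 can outkill IPA-3 in some cells. If it proves toxic, show it separately without subtracting it, because it cannot explain IPA-3's action. A claim of dependence needs an independent PAK perturbation that gives comparable inhibition and death.

This advice rests on human cell lines, so check that your cells give a signal clearly above autofluorescence.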